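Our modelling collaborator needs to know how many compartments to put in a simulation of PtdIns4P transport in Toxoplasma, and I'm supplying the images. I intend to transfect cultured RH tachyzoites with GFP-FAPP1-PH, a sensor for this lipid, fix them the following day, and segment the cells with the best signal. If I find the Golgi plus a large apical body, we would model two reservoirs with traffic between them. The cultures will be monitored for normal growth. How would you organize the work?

A quick segmentation could give your model a reservoir that normal parasites lack. In cultured RH tachyzoites, plentiful FAPP1-PH often creates an apical body and then labels it. The body consists of undersized vesicles holding the cargo of dense granules, a class of secretory organelle. Expect it within a day in around half of the vacuoles containing expressing parasites. Growth is no safeguard, since the probe P4M causes the same clusters while cultures grow normally for a week.

1. Set aside one dish, and stain it for the granule protein GRA3 24 hours after transfection.
2. Use GFP intensity to select about 50 bright, 50 dim and 50 untransfected vacuoles.
3. Score each for clusters using only the GRA3 image. This matters most, because it lets you judge parasites with no sensor. Their rate should be a percent or two.
4. If all groups sit at that rate, keep the sensor and compare any spot with the Golgi marker TgSORTLR. If the rate rises with intensity, treat the body as induced.
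5. In that case, restrict yourself to dim cells and confirm that their cargo looks like that of untransfected parasites.
6. Collect the modelling images live, as fixation adds diffuse FAPP1-PH signal. Dim cells show the Golgi and small apical vesicles.

*"How much can I trust the dim cells, and what if even they have clusters?"*

Using dim cells works in this system, but no fixed intensity has been shown to be safe. Trust them over the range where your own GRA3 staining matches the probe-free parasites. If no usable range remains, change to GOLPH3, which binds the lipid more weakly and disturbs cargo only in rare, very bright cells. Leave those cells out, repeat the count, and send your collaborator the compartments seen in the rest.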